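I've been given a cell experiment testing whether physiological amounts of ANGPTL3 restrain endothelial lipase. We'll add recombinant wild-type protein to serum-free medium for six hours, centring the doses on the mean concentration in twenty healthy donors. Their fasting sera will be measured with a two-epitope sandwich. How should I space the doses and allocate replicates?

Everything hangs on the centre point, which transfers a number from a mixture to a much purer preparation. If that number includes members that don't do the job, the transfer turns them all into members that do. Ecologists risk this when they treat all fungal "plant pathogen" reads in a pot as threats to its grass, though a dominant taxon probably lives on moss.

The sandwich lumps trimers with full-length monomers. In serum, most ANGPTL3 appears to be monomer that can't inhibit the lipase, but my recombinant protein will be mainly active trimer. My "physiological" dose would supply more than twice the circulating trimer concentration, and I'd spend my replicates supporting an exaggerated effect.

So I'll measure donor trimers first, with a single N-terminal monoclonal serving for capture and detection. To trust it, I need one early peak in size-fractionated serum, enlarged by a wild-type spike and hardly touched by monomeric L124A. I'll check my stock's trimer content by blue native PAGE and divide ng/mL by 190 to get nM of intact trimer. Then I'll space doses twofold around the donors' trimer mean, with the most replicates inside their observed range.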